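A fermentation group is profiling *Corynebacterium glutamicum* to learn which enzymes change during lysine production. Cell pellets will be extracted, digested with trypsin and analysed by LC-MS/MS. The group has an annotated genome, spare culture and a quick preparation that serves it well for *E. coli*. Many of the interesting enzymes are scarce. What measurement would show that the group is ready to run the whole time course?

Most people would try their usual lysis, perhaps neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, then check killing and yield. Consider what each measures.

Let protein i have mass aᵢ and extracted fraction eᵢ. An assay estimates Σaᵢeᵢ, which abundant proteins dominate. Plating measures survival, and a cell can die without releasing its contents. Identification instead requires each peptide's share of the injected digest to exceed its detection threshold. Neither a normal sum nor zero survivors establishes that.

Extraction also depends on the organism. TFA suits *Bacillus*, yet may sacrifice around two-thirds of *Staphylococcus aureus* peptides, although that estimate is tentative and the cause unproven.

It follows that identifications must be counted in *C. glutamicum* itself:

1. Prepare TFA and bead-beaten triplicates from one culture.
2. Hold peptide load and acquisition constant, and disable match-between-runs so each extract supplies its own evidence.
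3. Compare fully cleaved peptides, replicate precision and coverage, where coverage = proteins with at least two peptides ÷ protein-coding genes.

Use TFA if depth is comparable. Otherwise, bead-beat.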